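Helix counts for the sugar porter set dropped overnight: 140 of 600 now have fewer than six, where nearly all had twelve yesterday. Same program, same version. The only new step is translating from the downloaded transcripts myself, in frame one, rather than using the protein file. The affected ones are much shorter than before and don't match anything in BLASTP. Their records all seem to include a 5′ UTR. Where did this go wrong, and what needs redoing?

The mistake is translating in frame one. A transcript begins with its 5′ UTR, which can be any length, so the first base has no fixed relationship to the coding frame. In the wrong frame you get a meaningless sequence that soon hits a stop, which explains the short products, missing BLASTP matches and lost helices. Even in the right frame, a stop within the UTR can end translation before the real start. The helix predictor is fine.

The simplest fix is to go back to the protein file. If you need your own translations, download the CDS sequences or extract them using the annotated coordinates, allowing for the reading frame offset in partial records. For unannotated transcripts, use TransDecoder or take the longest ORF, searching both strands if orientation is unknown, and confirm it against Pfam's sugar transporter family, PF00083. To verify the diagnosis in a few minutes, translate three affected records from their annotated start codons. They should match yesterday's proteins exactly.

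Regenerate all 600, not just the 140. Some of the other 460 may have a UTR that happens to be in frame and free of stops, adding false N-terminal residues while still giving twelve helices. Then rerun the helix prediction and everything that used the new translations, including any alignments, trees, domain searches and filtering. Restore any sequences dropped for having too few helices. Yesterday's results from the protein file still stand.

Before rerunning, have the script check that each complete protein starts with methionine, has no internal stops, and matches the protein file where an entry exists. Match records by accession and version so that different isoforms don't look like errors. Most sugar porters are roughly 450 to 600 residues long, so flag anything below about 400. Any that remain short are probably partial transcripts or faulty gene models, and BLASTX on the transcript will show whether more coding sequence is there.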